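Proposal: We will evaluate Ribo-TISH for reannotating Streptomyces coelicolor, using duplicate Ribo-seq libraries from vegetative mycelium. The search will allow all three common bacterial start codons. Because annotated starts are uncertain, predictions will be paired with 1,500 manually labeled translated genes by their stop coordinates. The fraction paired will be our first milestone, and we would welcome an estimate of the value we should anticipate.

Review: Allowing for uncertain starts is sensible, but this allowance has no limit. A tolerance meant to forgive small errors will, if unbounded, also forgive the loss of nearly everything being sought. The resulting score is most misleading for methods that habitually return too little.

Ribo-TISH is such a method in bacteria. Its output is dominated by small ORFs nested inside genes, possibly in part because bacterial footprints have weak triplet periodicity. Any of these that lies in frame runs to the gene's own stop. I would anticipate a comfortable milestone figure that overstates recovery of whole genes, possibly around tenfold. You might then commit the reannotation to a tool that shortens most of what it finds.

Please don't treat a paired stop as a recovered gene. Require a single same-strand prediction to span at least 70% of the coding region, with the coding region also spanning 70% of the prediction. This threshold is a convention, but it still accommodates moderately different starts. Keep the stop requirement alongside it to check frame. Base the milestone on that value, and promise figures at 1% and 90% as well. Should they diverge widely, examine the genes accepted only at 1%, distinguishing nested fragments from overlapping neighbors, before adopting the caller.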